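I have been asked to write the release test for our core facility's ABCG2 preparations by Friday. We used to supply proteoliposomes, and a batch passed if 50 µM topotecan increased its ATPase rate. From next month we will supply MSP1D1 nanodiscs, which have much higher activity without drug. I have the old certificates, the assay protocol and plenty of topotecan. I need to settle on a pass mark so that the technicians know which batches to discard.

The switch to nanodiscs means our old test could reject good protein. Topotecan stimulates ABCG2 in liposomes but slows it in discs, where empty cycling outpaces the topotecan-loaded cycle, probably because the drug hinders closure. The discs still have room to accelerate, since the smaller substrate estrone-3-sulfate stimulates them.

I will therefore require stimulation by 50 µM estrone-3-sulfate and suppression by Ko143, each against the same batch's vehicle rate. A drop with topotecan will not fail a batch. The evidence is thin, so I will verify these directions across independent reconstitutions before fixing numerical limits.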